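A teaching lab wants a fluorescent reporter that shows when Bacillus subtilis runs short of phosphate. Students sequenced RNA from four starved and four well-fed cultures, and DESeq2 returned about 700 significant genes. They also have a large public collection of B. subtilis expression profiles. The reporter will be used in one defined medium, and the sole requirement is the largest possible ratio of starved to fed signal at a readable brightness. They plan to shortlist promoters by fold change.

**1. What is the most important thing to settle before ranking?**

Settle which quantity the decision depends on. Here it is the actual induction ratio, which fold change estimates directly.

**2. When would sorting by fold change mislead, and does that apply here?**

It misleads when the aim is to find pathways responding unusually strongly. Some bacterial genes swing widely under many conditions, a property called transcriptional plasticity, and they crowd out tightly constrained genes. For that aim, one estimates plasticity from a diverse same-species compendium and regresses it out of the fold changes. These students need only a large ratio in one medium. A hundredfold induction serves them however variable the gene is elsewhere, while adjustment could promote a normally steady gene that merely doubles.

**3. How should the students proceed?**

They should follow their plan and sort the significantly induced genes by unadjusted fold change. They should then check that the leaders are well expressed during starvation, identify their promoters, and measure fluorescence from several candidate reporters in starved and fed cells.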